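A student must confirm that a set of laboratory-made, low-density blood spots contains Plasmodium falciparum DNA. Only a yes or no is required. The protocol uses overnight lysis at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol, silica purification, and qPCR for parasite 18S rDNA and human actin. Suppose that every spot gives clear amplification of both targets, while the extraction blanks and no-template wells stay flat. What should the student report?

**Question 1. When does this extraction give a misleading answer, and does that apply here?**

It misleads when a spot with few parasites reads as negative. At around 2,000 parasites/mL, a night at 65 °C in this buffer can leave parasite 18S rDNA undetectable even as the actin signal improves. The sample then looks well extracted and uninfected. This behavior is known from one cultured strain in laboratory spots, and its cause is unknown. In the student's case, however, every spot gives a clear parasite signal. There is no negative to doubt, and losing signal cannot create a positive.

**Question 2. Which checks are needed before the results are accepted?**

The ordinary checks are enough. First, inspect the 18S curves and confirm that they meet the assay's normal criteria for a positive. Second, look at the extraction blanks, which would reveal contamination picked up during lysis or purification. Third, look at the no-template wells, which would reveal contamination of the PCR reagents. Finally, confirm that actin amplified as expected from human blood. All of these conditions are met in the case described, so the parasite signal can be attributed to the spots themselves.

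**Question 3. Should the student extract the spots again with a shorter incubation?**

No. Lysing for one hour, with a low-density positive spot and a blank alongside, is the right way to search for scarce parasites, and it would be the way to retest any spot that came out negative. Here it would use up material to answer a question that is already settled. The student has not been asked to estimate density, so it does not matter whether a shorter incubation would have given an earlier Ct. The student should record the extraction conditions and control results, report P. falciparum DNA as present in every spot, and do no further extraction.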